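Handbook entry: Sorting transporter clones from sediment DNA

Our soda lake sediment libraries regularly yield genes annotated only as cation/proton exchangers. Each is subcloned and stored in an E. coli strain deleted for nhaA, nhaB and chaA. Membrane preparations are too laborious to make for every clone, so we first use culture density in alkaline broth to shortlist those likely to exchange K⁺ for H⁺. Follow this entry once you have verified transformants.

1. **Leave KCl out of the test broth.** This matters most. The usual 87 mM supplement protects the host against alkali, so empty-vector cells grow at pH 8.0 and hits differ only by degree. The nutrients already supply enough potassium for rescue.

2. **Buffer at pH 8.0.** Per litre, combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, then adjust with Tris base. Avoid NaCl, NaOH and KOH, which add unwanted cations. Do not substitute KCl broth at pH 8.5, where real hits can fail along with the background.

3. **Run three controls.** Empty vector shows what the host can do alone. A known K⁺/H⁺ antiporter shows that rescue is possible. A Na⁺(Li⁺)-only antiporter reveals any rescue due to contaminating sodium.

4. **Start every clone alike.** Preculture at pH 7.0 without added KCl until OD600 reaches 1.0, so that no supplement carries over. Transfer at 1% into test broth and into a pH 7.0 counterpart, which checks general health.

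5. **Measure OD600 after 24 hours at 37 °C.** Rescued cells under stress may lag for roughly half a day, so an overnight reading can miss them.

6. **Judge the controls first.** All strains must grow at pH 7.0. At pH 8.0, the positive control must grow and both negatives must fail. Check this every time, because the conditions rest on little evidence and trace cations vary by lot.

7. **Recalibrate if that check fails.** Work through small increments between pH 7.5 and 8.5. Adopt the mildest value that separates the controls, to lose as few hits as possible.

8. **Give negatives a second test with 87 mM KCl.** Low-affinity transporters might need more potassium. Here a clone must outgrow the empty vector to count.

9. **Verify the shortlist.** Growth is indirect evidence, so measure acridine orange dequenching in everted vesicles with sodium-free KCl.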